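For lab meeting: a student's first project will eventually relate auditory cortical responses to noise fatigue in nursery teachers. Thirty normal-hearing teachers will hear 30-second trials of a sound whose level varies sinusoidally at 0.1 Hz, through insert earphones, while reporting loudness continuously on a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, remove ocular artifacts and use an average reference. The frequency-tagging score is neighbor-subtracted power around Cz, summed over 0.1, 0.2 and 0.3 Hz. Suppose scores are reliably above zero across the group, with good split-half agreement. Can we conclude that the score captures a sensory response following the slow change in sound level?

Your result would show reproducible power at the modulation frequency or its harmonics, so the question is what else could put it there. The 0.01 Hz high-pass is a decade below the fundamental and removes little. Electrode drift and sweat can be large, and a 30-second trial gives only three cycles and 0.033 Hz resolution, making neighbor subtraction crude. However, a smooth background that falls and flattens with frequency tends to bias that subtraction downward, so it is a poor explanation for positive scores. Insert earphones limit electrical pickup, and ocular correction should reduce the eye contribution.

The slider is harder to dismiss. Your teachers will move it up and down once every ten seconds, in step with the sound. Hand position therefore varies at 0.1 Hz, speed and reversals at 0.2 Hz, and uneven tracking adds 0.3 Hz. These are exactly the frequencies you sum. Slow potentials accompanying movement preparation and execution last seconds, reach several to ten or more microvolts, and are prominent around Cz. Sustained auditory potentials are typically a few microvolts, and the part following a level change may be smaller. Because power goes as amplitude squared, a motor signal just twice as large would supply four times as much.

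Neighbor subtraction preserves such a peak, and average referencing does not remove a focal central source. Split-half agreement cannot separate the two either, since consistent tracking produces consistent motor activity. This would carry into the fatigue study, where tired teachers might simply move the slider differently.

So you cannot yet conclude that the score is sensory, as there is a serious risk that tracking generates much of it. Record the EEG in listening blocks without the slider, collecting loudness ratings separately. A peak that persists in those blocks would support a response to the sound, and that is the score to take forward.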